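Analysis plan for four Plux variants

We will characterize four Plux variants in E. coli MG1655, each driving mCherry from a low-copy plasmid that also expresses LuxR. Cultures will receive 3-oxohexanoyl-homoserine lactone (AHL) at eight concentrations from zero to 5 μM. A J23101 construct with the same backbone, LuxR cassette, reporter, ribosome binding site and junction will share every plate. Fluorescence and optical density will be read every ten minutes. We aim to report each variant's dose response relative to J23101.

For each well, we will subtract backgrounds and average S = (dF/dt)/OD over exponential growth. Relative Promoter Units will equal S(variant at each dose)/S(J23101 with solvent only). One denominator will serve every dose on a plate, and figures will state that the reference contained LuxR without AHL.

We will not normalize to dose-matched reference wells, because LuxR with AHL can repress J23101, even at submicromolar concentrations. Losing a fraction r of reference activity would multiply results by 1/(1 − r), exaggerating every variant's strength and distorting its curve.

Because the supporting evidence is narrow and may not extend to our strain, we will measure the effect directly. J23101 and PlacIQ reporters will each be grown with and without LuxR, with solvent or each working dose. In LuxR strains, we will calculate r = 1 − S(AHL)/S(solvent). A J23101 decline requiring both components, with PlacIQ stable, will indicate specific repression. A shared decline will suggest a global effect. These cultures are diagnostic only and will be analyzed even if growth is unchanged.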